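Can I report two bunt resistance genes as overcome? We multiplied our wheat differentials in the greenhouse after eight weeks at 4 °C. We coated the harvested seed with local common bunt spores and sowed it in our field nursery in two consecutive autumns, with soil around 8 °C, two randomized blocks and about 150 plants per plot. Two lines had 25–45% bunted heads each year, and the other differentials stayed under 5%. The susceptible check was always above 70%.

Yes, you can. The time to hesitate is when the inoculated plants themselves go through long, constant cold and then grow indoors. That can lift a line above 10% even though its gene works in the field, so such failures count as unconfirmed.

Your cold treatment and greenhouse stage only produced the seed. The generation you inoculated and scored grew outdoors from autumn sowing, which is the setting the cutoff is meant for.

Use the standard calculation. For each plot, divide heads with any bunted spikelet by all heads, multiply by 100, and average the blocks within each season. Your susceptible check is well clear of the roughly 50% needed to trust low scores. Both suspect lines exceeded 10% twice, so their genes are overcome. The others stayed below it twice, so theirs remain effective. Nothing is close enough to need retesting.

State where and when the spores were collected, because your conclusion applies to that inoculum. If you pooled collections, a rare virulent race could have gone unnoticed, and dwarf bunt would need its own test.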